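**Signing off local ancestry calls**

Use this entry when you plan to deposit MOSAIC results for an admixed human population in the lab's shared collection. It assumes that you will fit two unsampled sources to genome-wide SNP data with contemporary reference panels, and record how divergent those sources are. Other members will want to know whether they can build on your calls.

1. Pool segments by most probable ancestry, because sources a and b must be reconstructed before they can be compared. Stop if one ancestry is nearly absent, as Fst then becomes unreliable.

2. Estimate Weir–Cockerham Fst, F, between the sources and from each to every panel p. Never sign off on the between-source value alone, because in real human fits it is virtually uncorrelated with expected accuracy.

3. Compute Rst, the mean across panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). It shows how differently the panels relate to the sources, and is a better, though modest, predictor.

4. Compute E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G] from haploid ancestry probabilities X at G positions, averaging over ancestries. We use it because it follows true accuracy, although it reads high.

5. Compare Rst with similar fits, since no fixed limit is established. If it is low, hold the calls while you check for a shared nearest panel and cross-check the date.

6. Deposit fits that both Rst and E[r²] support, attaching those values and source Fst so that users can see your grounds.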